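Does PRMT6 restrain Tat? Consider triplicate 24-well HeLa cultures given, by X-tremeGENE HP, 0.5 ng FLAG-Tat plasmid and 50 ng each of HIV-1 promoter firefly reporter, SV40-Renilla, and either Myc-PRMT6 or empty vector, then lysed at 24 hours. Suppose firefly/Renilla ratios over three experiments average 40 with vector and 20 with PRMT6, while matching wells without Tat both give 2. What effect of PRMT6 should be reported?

Let's first separate Tat's effect from basal transcription. With empty vector, Tat raises the ratio from 2 to 40, which is twentyfold activation. With PRMT6, it raises the ratio from 2 to 20, which is tenfold.

Now we check the denominator. PRMT6 regulates transcription, so it could affect SV40-Renilla, and a doubling of Renilla would explain the whole result. But that should also lower the ratio without Tat from 2 to 1, and we see no change. An effect of Tat alone on Renilla would be shared by both Tat conditions. We would need either a doubling that occurs only with both proteins, or matching increases in Renilla and basal firefly that spare Tat-driven output. Neither is as likely as reduced transactivation, and the raw counts give us an easy check.

We might also wonder whether 50 ng of PRMT6 plasmid competes with just 0.5 ng of Tat plasmid for expression machinery. It would have to cut Tat production by roughly half or more. Empty vector balances the DNA and, with the same backbone, the promoter load, while about 150 ng of these plasmids is a modest amount for a 24-well culture. Competition on that scale is therefore unlikely. We would need to measure Tat before claiming less activity per molecule, but we can describe the functional effect without doing so.

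We should report that PRMT6 overexpression reduces Tat-dependent activation of the HIV-1 promoter by about half in HeLa cells at 24 hours, from twentyfold to tenfold, with no change in normalized basal activity. Subtracting the baseline gives nearly the same answer, 38 versus 18, or a 53% reduction. So PRMT6 does restrain Tat in this assay, although attributing that to methylation would take further evidence, starting with a catalytically inactive PRMT6 control.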